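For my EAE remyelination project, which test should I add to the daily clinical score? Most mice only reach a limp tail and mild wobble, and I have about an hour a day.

I'd add a beam walk, scored for hindlimb slips from video. It picks up the balance and placement problems of mildly affected mice, which the clinical score lumps together, and it costs almost nothing.

Use a beam 80 to 100 cm long and 12 mm wide, with a dark goal box at the end and padding underneath. Train for three days and record a baseline before immunization, including a 6 mm beam in case the wider one proves too easy. Film three crossings from behind or from the side with a mirror, and report slips per step, scored blind. Treat crossing time as secondary, since it depends on motivation. Record mice that can't cross as failures rather than dropping them.

Test each mouse once a week, at the same time of day, because frequent testing encourages stalling. At about five minutes per mouse, six mice a day leaves half your hour for video scoring and covers 30 mice a week. Mix the treatment groups within each day. Concentrate your analysis on recovery after peak disease, when remyelination should matter most, and keep nesting material in the goal box so they stay willing.

If you have too many mice for video scoring, an accelerating rotarod, running from 4 to 40 rpm over five minutes, handles several at once, though it can miss mild deficits. An irregular ladder is better if the limp tail seems to dominate beam performance. If you have the equipment, visual or motor evoked potential latency at two or three time points is closer to a readout of myelin function.

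Better walking can also reflect reduced inflammation or spared axons, so confirm remyelination in the cord, ideally with electron microscopy and g-ratios. Plan the fixation now, since that needs glutaraldehyde. If your design allows, start treatment at or after peak disease, with groups balanced on clinical score, which makes repair easier to distinguish from prevention.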